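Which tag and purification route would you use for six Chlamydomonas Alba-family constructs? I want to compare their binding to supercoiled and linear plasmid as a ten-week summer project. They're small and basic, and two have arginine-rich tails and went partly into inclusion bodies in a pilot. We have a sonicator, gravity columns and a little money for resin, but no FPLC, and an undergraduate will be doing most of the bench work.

I'd put all six in one vector with an N-terminal His6-SUMO tag and use gravity nickel columns. SUMO often helps solubility, and homemade His-tagged Ulp1 removes it cheaply, leaving no tag to distort your comparison. Avoid GST, which dimerises.

Grow 500 ml of each in Rosetta 2(DE3), which supplies rare arginine tRNAs, inducing at OD600 0.6 with 0.2 mM IPTG overnight at 18°C. Sonicate in 50 mM Tris pH 8, 1 M NaCl and 20 mM imidazole, since high salt helps release nucleic acid and may rescue the tailed pair. Bind to 1 ml resin, wash with 30 ml, and elute with 250 mM imidazole. Cleave while dialysing into 300 mM NaCl with 0.5 mM TCEP, using 3.5 kDa tubing, then pass back over nickel.

Aim for an A260/280 below about 0.7 and a blank protein-only lane on stained agarose, because bound RNA competes with plasmid and could skew your ranking. If either check fails, add a gravity heparin column with salt steps up to 1.5 M. For stubborn RNA, try anion exchange or 6 M urea washes on the nickel column, then refold. Before believing a weak shift, compare RNase-treated and untreated protein, checking that it stays soluble and the RNA is gone. Include plasmid with RNase alone, since RNase A can bind DNA.

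Partial insolubility is fine, as a milligram is plenty. If either tailed protein gives too little, try His-MBP, or purify in 6 M urea and refold by dialysis.

Have the student take one easy construct through first, then do the rest in pairs, aiming to finish by week six. Compare supercoiled and cut samples of the same plasmid, staining gels afterwards because intercalators alter supercoiling.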